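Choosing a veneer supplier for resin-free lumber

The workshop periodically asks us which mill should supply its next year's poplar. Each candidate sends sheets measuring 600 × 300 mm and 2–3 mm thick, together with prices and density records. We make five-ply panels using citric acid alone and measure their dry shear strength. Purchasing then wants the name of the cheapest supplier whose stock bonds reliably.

The recommendation is only useful if the panels are assembled properly. Above all, build each joint from one treated and one untreated surface. Wetting both, as in much ordinary gluing, can delaminate good poplar and disqualify a sound supplier.

1. Select smooth, low-density sheets by the same criteria for every mill, because these absorb solution more evenly. Allow for replicate panels.
2. Prepare 50% aqueous citric acid. Multiply the face area in square metres by 134 to obtain grams of solution. Our sheets need 24.1 g, which supplies about 67 g/m² of acid.
3. Spray that amount on the upper side of the bottom four plies only. Protect the undersides and the entire top ply, since stray spray puts acid on both sides of a joint.
4. Mark the sprayed sides so they remain identifiable, and dry the sheets for six hours at 60 °C.
5. Stack with the grain parallel and all marks facing up, finishing with the untreated ply. Reversing an inner sheet leaves one joint doubly coated and another without acid.
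6. Press at 180 °C to bring the wood into close contact while ester bonds form. Apply 1.5 MPa for 5 minutes, 3.0 MPa for 10, 1.5 MPa for 2.5 and finally 0.5 MPa for 2.5.
7. Saw the panels and examine the edges. Dark brown joints are normal. Where plies have parted, rule out orientation errors and overspray before blaming the stock or raising the dose.
8. Measure dry shear, and recommend the cheapest mill whose panels stay intact and consistently reach 1 N/mm².

The settings are not optimised, and the warning about two coatings has only qualitative support. To verify it, compare replicates with a full dose on one side, half on both and a full dose on both, under identical conditions. Approval does not extend to wet service, other species or cross-laid plywood.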